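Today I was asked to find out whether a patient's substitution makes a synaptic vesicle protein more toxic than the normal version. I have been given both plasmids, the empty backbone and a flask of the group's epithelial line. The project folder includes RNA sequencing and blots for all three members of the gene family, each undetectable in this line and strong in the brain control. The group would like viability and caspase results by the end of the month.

My first concern is whether wild type will be a fair reference. A line can lack the protein I am adding and still make a paralog with the same function. Wild type might then overload that function and kill cells, leaving a harmful variant looking ordinary. In such a line I would run every construct with and without paralog knockdown.

The folder settles this. Both relatives are absent as RNA and as protein, and the brain control shows that the assays can detect them. An siRNA would have nothing to remove, so I will use the ordinary design.

I will transfect backbone, wild type and variant side by side, measure viability and caspase activation, and blot parallel wells to check that expression matches. Then I will divide each readout by the backbone value and compare variant with wild type across independent transfections. If the variant is worse, I will suggest checking patient-derived cells against corrected controls, because plasmid expression may exceed anything a neuron experiences. I can plate tomorrow.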